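Can measuring more cells make a size more accurate? Russian sturgeon sperm heads swell in Diff-Quik stain, for unknown reasons, even after fixation. Measuring thousands only pins down the swollen size, and revealing the error takes unstained cells or another preparation. Replication cannot expose a distortion that every replicate shares.

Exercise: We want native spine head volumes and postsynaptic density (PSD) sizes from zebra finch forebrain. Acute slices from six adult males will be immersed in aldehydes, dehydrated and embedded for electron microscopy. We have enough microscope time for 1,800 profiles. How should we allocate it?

Solution: Like the sperm, all these spines would undergo one treatment, although here water removal suggests shrinkage. Six birds could agree closely on volumes that are too low.

In mouse cortical slices treated this way, heads can be far smaller than after high-pressure freezing, while PSDs stay the same. Evidence across laboratories is mixed, and finches need their own test. Reserve 600 profiles for it, half chemically processed and half from the same birds' tissue, high-pressure frozen within minutes and freeze-substituted. Spread the remainder evenly across birds. Calibrate the two structures separately, treating the mouse values of ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs as first guesses.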